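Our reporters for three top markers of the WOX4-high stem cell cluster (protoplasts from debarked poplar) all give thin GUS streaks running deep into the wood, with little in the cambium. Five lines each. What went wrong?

My best bet is that the reporters are right and the cluster is ray parenchyma. Thin streaks running deep into wood are how rays look in cross section, and agreement across three promoters with five lines each makes insertion effects or faulty constructs unlikely.

The sampling fits too. Bark separates around the cambium and youngest xylem, so much of the cambium leaves with the peel, while living rays remain and release protoplasts. Poplar rays can also express WOX4, PXY and PIN1, so they may rank highest for these genes once true cambium is missing. This may not hold in every dataset, so check yours.

The quickest test is to cut tangential sections, about 30 to 50 micrometers thick, through the stained wood:

- Blue cells in short vertical stacks, one cell wide, confirm rays, and the cluster needs relabeling.
- If that staining continues into the cambial ray initials in serial sections, the cluster may include both initials and derivatives, so try subclustering it.
- A diffuse stain crossing cell types suggests the less likely problem of product diffusion. Repeat on fresh sections after cold 90% acetone, with 2 to 5 mM each of ferricyanide and ferrocyanide.

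Meanwhile, check the cluster for AINTEGUMENTA and division genes such as histone H4 and B-type cyclins. Rays should be weaker for these and richer in photosynthesis, starch metabolism, sugar transport and storage genes. Look up its top 50 markers in AspWood to see whether they peak in the cambium or persist into mature wood. If the evidence conflicts, correlate your clusters with whole transcriptomes of microdissected rays, vessels and fibers. In situ hybridization for one marker and WOX4 will show whether the promoters reproduce native expression, but use tangential sections, since signal near the cambium can come from young rays.

To capture the cambium next time, harvest during active growth and digest scrapings from the inner face of the bark as well as the wood surface, keeping them separate. Nuclei from tangential cryosections are the fallback.

If these are rays, any trajectory rooted in this cluster runs backward along the ray lineage. Redo it with rays, vessels and fibers as endpoints, seeking separate ray and fusiform origins among the remaining clusters. Keep the lines, because you may have three useful ray promoters.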